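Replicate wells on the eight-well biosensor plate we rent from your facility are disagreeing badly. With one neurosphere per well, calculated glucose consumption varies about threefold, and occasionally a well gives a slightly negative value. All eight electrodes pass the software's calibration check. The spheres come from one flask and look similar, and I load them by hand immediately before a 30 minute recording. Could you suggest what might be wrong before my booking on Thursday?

My best bet is sphere position, since a sphere beside the electrode depletes local glucose much more than one further away. Check these in order:

- Centre each sphere under a microscope. Repositioning and rereading the same one will quickly show whether placement matters.
- Settling after loading could explain the negative values. Use prewarmed, matched medium and equal volumes, cover the plate and wait 20 minutes.
- Consumption may be below the noise, especially in high-glucose medium. Try 2 to 3 mM and record for an hour.
- Measure the spheres and normalise, because a 25% larger diameter nearly doubles volume.

On Thursday, start with a mock-loaded, medium-only run, as passing calibration doesn't exclude drift. If those slopes rival your samples, pool three to five spheres per well. If blanks keep rising in wells of a few microlitres, suspect evaporation or, with oxidase electrodes, accumulating peroxide that reads as extra glucose. An enzyme-free electrode can check for peroxide.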